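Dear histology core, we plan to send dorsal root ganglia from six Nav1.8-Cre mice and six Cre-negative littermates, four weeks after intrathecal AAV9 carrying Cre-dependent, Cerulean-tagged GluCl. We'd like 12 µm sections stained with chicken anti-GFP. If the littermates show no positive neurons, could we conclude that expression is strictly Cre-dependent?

Your argument would rest on not seeing a protein that is hard to see even where it belongs. A test that struggles with intended expression says little about weaker, unintended expression.

Tagged GluCl given by this route can be too faint to score with antibodies, probably because the fusion builds up poorly. Leaking neurons could therefore pass as negative, and you would overstate the vector's specificity.

Keep the injected littermates, which are the right control, but let us count both groups by amplified in situ hybridisation for the tag's mRNA. The eGFP probe recognises Cerulean, though we should confirm the match if yours is recoded. We'll prepare RNase-free sections, set the threshold at the mean plus two standard deviations of negative-probe background, and score 300 or more neurons per mouse. You can then report leak as a measured percentage.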